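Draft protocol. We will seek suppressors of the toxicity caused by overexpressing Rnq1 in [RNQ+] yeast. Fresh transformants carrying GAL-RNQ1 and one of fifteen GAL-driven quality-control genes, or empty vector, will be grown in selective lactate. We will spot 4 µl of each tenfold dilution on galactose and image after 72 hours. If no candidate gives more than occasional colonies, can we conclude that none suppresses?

Comments. The draft turns on the insult and the possible remedy in a single step. Wherever a remedy needs longer to take hold than the insult does, few cells benefit, and success resembles background. Excess Rnq1 might stop growth before a candidate has acted, so your negative conclusion could be false.

This happens with GAL-driven polyQ. Even co-induced Hsp104 can give only occasional colonies from lactate, but rescues evenly after overnight galactose, with controls still inhibited. Slow loss of Rnq1 seeds is probably responsible. Your toxicity also depends on the prion, which is reason to suspect the same problem, although its timing may differ. Check before ruling anything out:

1. Divide cultures of independent transformants, including vector, between selective lactate and selective 2% galactose overnight.
2. Include Hsp104, without assuming that it must rescue here.
3. Equalize densities and spot both sets on galactose and glucose.
4. Look for sparse growth that becomes uniform after preinduction while vector stays inhibited, as it should if timing is hiding a suppressor. Confirm by retransformation.
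5. Count the occasional colonies in the direct set, and retain any candidate that repeatedly gives them when vector does not.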